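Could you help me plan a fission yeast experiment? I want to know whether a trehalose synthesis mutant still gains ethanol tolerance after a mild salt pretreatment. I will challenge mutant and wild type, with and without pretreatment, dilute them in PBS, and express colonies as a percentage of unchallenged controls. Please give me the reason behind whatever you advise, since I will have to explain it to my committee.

First hold both strains, from every treatment, for 20 minutes in PBS and in fresh medium, then plate. Medium permits division, so compare the mutant's shortfall with the wild type's.

The reason is that lactate-grown *Candida albicans* tps1Δ loses viability in PBS, and normalizing cancels such losses only if challenged and unchallenged cells suffer equally. The cause is unknown: hypoosmotic shock, nutrient withdrawal and buffer ions are all candidates. Whether fission yeast shares the problem is also unknown, but measuring recovery works regardless.

Keep PBS if counts stay near those in medium and the mutant never fares worse. Otherwise, test 1 M sorbitol likewise, and use a diluent that passes.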